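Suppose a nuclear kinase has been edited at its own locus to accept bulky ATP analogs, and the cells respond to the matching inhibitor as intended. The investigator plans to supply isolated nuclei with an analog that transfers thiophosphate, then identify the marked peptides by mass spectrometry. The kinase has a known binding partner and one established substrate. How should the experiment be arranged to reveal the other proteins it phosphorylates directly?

A site is identified only when its labeled peptide exceeds a detection limit. Early in the reaction, and below saturation, we can write:

labeled product ≈ rate constant × active kinase × unoccupied sites × time.

Inhibitor sensitivity depends on the fraction of activity blocked, so it sets no minimum on this product. A responsive line can therefore leave most substrates undetected.

Either scarce kinase or already phosphorylated sites could limit the product. Which matters more is unresolved, and freeing sites by inhibitor pretreatment is untested, so raise the kinase term first. Only assembled enzyme counts toward that term, which makes partner binding essential. The procedure follows.

1. Express a tagged, analog-sensitive copy in the edited line. Verify higher abundance by immunoblot and partner binding by immunoprecipitation.
2. Grow two or more replicates, each providing about 1 mg of nuclear protein. Add two negative controls: wild-type nuclei given analog, and overexpressing nuclei given ordinary ATP.
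3. Swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce, spin through 30% sucrose (1,000 × g, 10 minutes), and wash three times.
4. Rotate nuclei for two hours at 30°C in 2 mL of that buffer containing 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, omitting ATP and GTP. Pellet them.
5. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Signal should clearly exceed both controls and the unsupplemented knock-in.
6. Digest the remainder, enrich labeled peptides and identify them. Accept sites common to all replicates and absent from every control, and look for the established substrate.
7. Because more enzyme also lifts unnatural targets above detection, compare with phosphoproteomics after inhibition at native kinase levels, covering redundant paralogs too. Confirm key hits with purified enzyme. Undetected proteins may still be substrates.

Severalfold gains are possible, but their generality is uncertain, hence step 5. Omit the extra copy if native labeling is already strong, specific and recovers known targets.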